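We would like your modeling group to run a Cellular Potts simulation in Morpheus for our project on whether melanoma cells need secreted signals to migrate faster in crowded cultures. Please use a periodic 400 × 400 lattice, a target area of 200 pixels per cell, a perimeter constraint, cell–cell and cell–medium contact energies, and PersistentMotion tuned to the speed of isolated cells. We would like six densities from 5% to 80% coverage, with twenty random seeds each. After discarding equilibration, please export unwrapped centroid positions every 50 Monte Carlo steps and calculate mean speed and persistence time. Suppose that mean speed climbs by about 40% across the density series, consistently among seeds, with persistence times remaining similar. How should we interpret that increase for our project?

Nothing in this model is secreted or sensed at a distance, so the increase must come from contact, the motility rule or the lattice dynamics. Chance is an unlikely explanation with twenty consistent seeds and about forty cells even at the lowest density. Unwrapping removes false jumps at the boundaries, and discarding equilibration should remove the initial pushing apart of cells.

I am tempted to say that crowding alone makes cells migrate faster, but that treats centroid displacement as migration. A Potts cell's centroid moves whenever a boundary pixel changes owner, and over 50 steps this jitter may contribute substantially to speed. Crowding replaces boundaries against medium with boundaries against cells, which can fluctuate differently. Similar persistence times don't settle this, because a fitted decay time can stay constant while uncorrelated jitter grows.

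Longer intervals from the same tracks would deal with jitter, but suppose the centroids really do travel farther. How would cells manage that at 80% coverage, where neighbors ought to block them?

A Potts cell is only a set of pixels sharing a label. The area and perimeter terms penalize distortion, but nothing you specified requires those pixels to stay connected. PersistentMotion could drive a blocked cell to split and slip through its neighbors in pieces. That would inflate speed mainly in crowds, recur in every seed, and leave centroid tracks that look ordinary.

I would treat the 40% as a possible artifact until we exclude this. We should count connected pieces per cell at each density, allowing for the periodic boundary, and rerun the series with a connectivity constraint, confirming that isolated cells still move at the calibrated speed. If the increase disappears along with fragmentation, it tells us nothing about your cultures. If it survives in intact cells, contact becomes a candidate explanation, though only experiments can exclude secreted signals.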